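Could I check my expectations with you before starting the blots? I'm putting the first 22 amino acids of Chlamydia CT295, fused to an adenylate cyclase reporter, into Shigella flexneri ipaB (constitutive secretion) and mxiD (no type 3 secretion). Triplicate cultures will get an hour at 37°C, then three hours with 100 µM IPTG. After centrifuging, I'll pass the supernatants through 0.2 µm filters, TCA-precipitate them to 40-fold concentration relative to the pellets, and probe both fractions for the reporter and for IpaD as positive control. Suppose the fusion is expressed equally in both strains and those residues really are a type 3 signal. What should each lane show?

If these blots looked right but misled you, the likeliest cause would be lysis. With supernatants concentrated 40-fold and equal volumes loaded, release of about 2.5% of the reporter would give a band as strong as the pellet's. However, general leakage during growth or handling would also put reporter and IpaD in the mxiD supernatant, so your design would reveal it. The filter removes stray intact cells.

What those controls can't see is lysis confined to the ipaB strain, where IpaD is expected outside anyway. That would require markedly different fragility between closely related strains expressing equal amounts of fusion, which is unlikely over a short induction. Reprobing for a cytoplasmic protein such as CRP would check it cheaply, and would matter most if the secreted band were faint.

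With a real type 3 signal, you should see the fusion in both pellets and in the ipaB supernatant, with little or none in the mxiD supernatant. The ipaB pellet may be somewhat weaker through export, but a substantial band there is normal because secretion of these fusions is often partial. IpaD should be strong in the ipaB supernatant, present but possibly depleted in the ipaB pellet, present in the mxiD pellet and absent from the mxiD supernatant. That pattern would show that the 22 residues suffice for type 3 secretion in Shigella. Allow for the 40-fold concentration if you estimate the fraction secreted.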